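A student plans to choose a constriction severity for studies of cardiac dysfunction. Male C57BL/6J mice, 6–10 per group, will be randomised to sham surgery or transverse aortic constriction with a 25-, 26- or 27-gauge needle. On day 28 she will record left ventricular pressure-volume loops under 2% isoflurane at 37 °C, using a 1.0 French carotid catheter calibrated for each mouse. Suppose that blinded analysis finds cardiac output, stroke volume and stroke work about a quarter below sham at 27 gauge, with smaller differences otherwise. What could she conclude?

The aorta is tied against a needle that is then withdrawn, so the thinnest needle, 27 gauge, leaves the tightest constriction and greatest afterload. The calibrated catheter records ventricular pressure and volume through each beat. Stroke volume is the loop's width, stroke work is its area, and cardiac output is stroke volume multiplied by heart rate.

Could different heart rates under isoflurane explain the deficit? Output and stroke volume both fell by about a quarter, so their ratio, heart rate, must be about the same as in shams. Slowing alone would also tend to increase filling and stroke volume. With anaesthetic and temperature matched as well, heart rate does not account for this result.

She can conclude that 27-gauge constriction produces the clearest impairment of pumping at four weeks in these male C57BL/6J mice, assuming the differences exceed the scatter between animals. The ventricle ejects less blood and does less work per beat, while 25 and 26 gauge have milder effects. For studies of dysfunction at day 28, she should choose 27 gauge.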